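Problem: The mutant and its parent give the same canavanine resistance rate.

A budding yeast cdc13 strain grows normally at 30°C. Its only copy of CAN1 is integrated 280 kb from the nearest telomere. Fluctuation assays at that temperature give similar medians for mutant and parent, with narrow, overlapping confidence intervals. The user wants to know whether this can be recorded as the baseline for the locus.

Yes, record it. Normal growth can mislead when a capping mutant's reporter lies near a chromosome end, because a subset of cells may expose hypermutable single-stranded DNA for over 70 kb. That can roughly quadruple mutation at 50 kb, but the effect fades by about 90 kb. Although the boundary may vary with allele and arm, this reporter is 280 kb inward, so agreement with the parent is expected. Report both medians with their 95% confidence intervals and state that no difference was detected at this locus. No additional strains are needed.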